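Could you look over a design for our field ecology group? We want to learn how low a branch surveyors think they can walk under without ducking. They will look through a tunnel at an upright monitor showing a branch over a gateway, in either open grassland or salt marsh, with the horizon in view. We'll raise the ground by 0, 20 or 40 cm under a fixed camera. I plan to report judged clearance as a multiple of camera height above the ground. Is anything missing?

Pilot an eye-level task before you commit to that divisor. It assumes that surveyors place their eye level at the vanishing point. In indoor screen scenes viewed through a tunnel, perceived eye level can be well off that point and rises with the floor, so subtracting the rise can misstate the eye height people experience. This has not been established for scenes with a visible horizon, which makes yours worth checking.

1. Use the posture and viewing geometry of the clearance task, and run the new block afterwards. Hold the gateway at 90 cm wide and the branch at one clearance.
2. Ask each pilot observer to bring a thin horizontal line to their own apparent eye level. Collect six settings for each landscape and ground height, three starting at the top and three at the bottom, with scenes randomized. Collect six more on a blank screen to show any bias independent of the landscape.
3. Average each set and record its offset from the vanishing point, with a confidence interval.
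4. Measure the mean's on-screen height h above the foot of the gateway in that condition. With the screen at distance d and the gateway at simulated distance D, subjective eye height is H = hD/d.

If the settings stay close to the vanishing point with narrow intervals, use camera height above the ground as planned.

If they are displaced or climb with the ground, or there is no time for a pilot, take six to ten settings from every surveyor in every condition. Divide judged clearance by each eye height, all in the same length units, and compare conditions within surveyors with confidence intervals. Report both ratios. Count a clearly steadier subjective ratio as support for scaling to that height, and if both drift, turn to other size cues such as the gateposts.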